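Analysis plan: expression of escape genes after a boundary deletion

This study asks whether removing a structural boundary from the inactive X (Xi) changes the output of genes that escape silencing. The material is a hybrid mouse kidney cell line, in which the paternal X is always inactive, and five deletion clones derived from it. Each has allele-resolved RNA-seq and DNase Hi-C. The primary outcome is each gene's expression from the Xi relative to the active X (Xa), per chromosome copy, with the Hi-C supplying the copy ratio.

The copy ratio will be computed exclusively from Hi-C pairs that link different chromosomes. Pairs within a chromosome inflate apparent Xi abundance, and the deletion may increase that inflation, so scaling to the unedited line is no remedy. An inflated denominator would make unchanged genes look repressed and could hide modest reactivation.

1. We will remove duplicates, pairs with either end below mapping quality 30, intrachromosomal pairs and Xi–Xa pairs.
2. Each remaining end will be genotyped independently of its mate.
3. Autosomes with plainly aberrant allelic ratios will be dropped, and the rest pooled.
4. For each line, the copy ratio will be R = (paternal X / maternal X) / (paternal autosomal / maternal autosomal).
5. Each gene's Xi/Xa RNA ratio will be divided by R. Uncertainty in R will be judged from the variation among autosomes normalized likewise.

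Interchromosomal counts have had little validation and might respond to compaction or nuclear position. Any finding that depends on R differing from 1 will require confirmation with allelic ratios from genomic DNA.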